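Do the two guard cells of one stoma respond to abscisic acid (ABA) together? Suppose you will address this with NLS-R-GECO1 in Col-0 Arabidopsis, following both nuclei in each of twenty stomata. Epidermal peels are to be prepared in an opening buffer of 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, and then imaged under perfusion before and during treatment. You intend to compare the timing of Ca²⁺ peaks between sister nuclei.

**Question 1. What goes wrong if the peels simply stay in opening buffer for the recording?**

The nuclei are already active before treatment. In perfused Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations that depend on the buffer's 20 µM CaCl₂, small as that amount seems. These disturb the baseline used for normalization. They also mean that a peak after treatment cannot simply be credited to ABA, so agreement or disagreement between sister nuclei would not tell you how they respond to the hormone.

**Question 2. Which single change does most to make the comparison meaningful, and why?**

Record the baseline in the same buffer made without CaCl₂. This largely prevents the background fluctuations and requires no chelator, while fluctuations still appear once ABA is applied. It is unsettled whether the added calcium starts the background activity or merely allows it, but omitting it quiets the baseline in either case. The change belongs to the recording stage, and the stomata are still opened in the full recipe.

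**Question 3. How should you carry out the experiment, from peel to paired traces?**

Keep the peels in full opening buffer under constant light for 3 h. Mount them in the chamber and perfuse with buffer lacking added CaCl₂. Acquire a frame every 10 s, beginning with a 5 min baseline and continuing through 45 min in 20 µM ABA. End with 5 min in 100 mM CaCl₂ to confirm that the sensor responds in both nuclei. Take other peels through the same schedule with vehicle replacing ABA, since a solution change reaches both sister cells at once too.

Outline each nucleus separately, average its baseline fluorescence to get F₀, and calculate (F − F₀)/F₀ for every frame. Then align the sister traces and compare their peak times during ABA with those of the vehicle pairs.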